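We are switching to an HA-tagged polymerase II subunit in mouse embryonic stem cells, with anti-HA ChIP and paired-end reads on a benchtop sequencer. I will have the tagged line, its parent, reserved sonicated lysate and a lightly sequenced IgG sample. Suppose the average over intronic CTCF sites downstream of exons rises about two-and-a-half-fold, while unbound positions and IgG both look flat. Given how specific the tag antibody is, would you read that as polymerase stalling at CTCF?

For now, I would call it read accumulation of undetermined origin. In mouse and human cells, these sites are over-represented before any antibody is added, which can give a two- to threefold bump. Changing the antibody or sequencer does not change what you start with, although the size may differ with your preparation. Unbound positions miss the bias, and sparse IgG can too.

First, make input from the reserved lysate with the same protocol, and sequence it about as deeply as the ChIP. This is the most valuable addition you can make. Deduplicate both libraries, counting each read pair once.

Next, give each CTCF site an unbound partner in its own transcript, at an equal distance from a splice site. Draw separate ChIP and input profiles for sites and partners, and then compare ChIP fragments per input fragment. Check that the known polymerase peak at transcription start sites survives.

For each bin, put the summed ChIP and input counts for sites and partners into a two-by-two table and run Fisher's exact test. To estimate the false-positive rate, shuffle the site and partner labels until the cumulative fraction of P-values under 0.01 moves by less than 0.001 for 10 iterations in a row.

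Then read the curves together. If input climbs as much as ChIP, report no detectable enrichment beyond input, without ruling out binding at a few loci. If a ratio rises only because input falls, suspect an artifact.

If ChIP climbs further than input, the pull-down itself could still be responsible. Repeat the anti-HA ChIP in the untagged parent, with its own input, and accept occupancy if the enrichment disappears there. Describe it as stalling only if you also find a sense-strand GRO-seq peak at the same position.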